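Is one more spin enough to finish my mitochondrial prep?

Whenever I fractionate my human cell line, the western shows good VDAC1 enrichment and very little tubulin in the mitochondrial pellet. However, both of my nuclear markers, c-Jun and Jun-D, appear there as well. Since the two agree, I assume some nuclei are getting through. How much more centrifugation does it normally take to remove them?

You may not need any. Both proteins also localize to mitochondria in some human cells, so their agreement does not demonstrate contamination, and further spins may only cost you material. Let histone H3 decide, as it packages nuclear DNA. Blot equal protein from each fraction and verify that the nuclei give a robust H3 signal. If your mitochondria show little or none even when exposed for a long time, keep them, Jun bands included. If H3 is plainly there, repeat the low-speed spin or lyse more gently.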